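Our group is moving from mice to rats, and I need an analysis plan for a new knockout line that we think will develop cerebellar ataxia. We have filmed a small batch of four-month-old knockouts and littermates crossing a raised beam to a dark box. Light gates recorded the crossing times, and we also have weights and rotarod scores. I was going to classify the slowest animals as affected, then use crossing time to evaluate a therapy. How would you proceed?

A crossing time comes from several things at once: how well an animal places its feet, how readily it brakes, and how urgently it wants to leave the beam. An unsteady rat that scrambles across could beat a healthy one that walks, and your rule would label it unaffected.

Such reversals occur in Huntington's disease mice. BACHD mice can be quicker on poles and beams from 2 to 12 months, and young N171-82Q mice on poles, despite rotarod deficits. The causes are untested, laboratories disagree, and the pattern may not extend to rats. Use your first batch to find out.

1. Score errors before classifying any animal. This matters most. Have someone blind to genotype count slips and falls, and plot these against time. Speed with extra slips should never count as better coordination.

2. Establish the direction for this line, age and beam with two-sided tests. Check it again at later ages and if you retest the same rats.

3. Keep training and rest intervals identical across groups, and separate the delay before starting from the crossing itself.

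4. Avoid relying on the quickest trials, which could favor scrambles. Also analyze controlled crossings alone, and report what you excluded from each genotype.

5. Rerun the comparison with knockouts whose weight lies within two standard deviations of the wild-type mean, to see whether size explains the gap.

6. Set the times against rotarod scores and, if available, climbing frequency and grip strength divided by weight. Raw grip can flatter heavy animals.

7. Use slips or rotarod performance as the therapy's primary outcome. Recovery means becoming more like the littermates, even if crossings lengthen.

8. Allow about n = 16σ²/(fΔ)² rats per group for 80% power at a two-sided alpha of 0.05, where σ is the pilot standard deviation, Δ the genotype difference and f the share you expect to correct. Work this out by sex, since pooling can inflate variance.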